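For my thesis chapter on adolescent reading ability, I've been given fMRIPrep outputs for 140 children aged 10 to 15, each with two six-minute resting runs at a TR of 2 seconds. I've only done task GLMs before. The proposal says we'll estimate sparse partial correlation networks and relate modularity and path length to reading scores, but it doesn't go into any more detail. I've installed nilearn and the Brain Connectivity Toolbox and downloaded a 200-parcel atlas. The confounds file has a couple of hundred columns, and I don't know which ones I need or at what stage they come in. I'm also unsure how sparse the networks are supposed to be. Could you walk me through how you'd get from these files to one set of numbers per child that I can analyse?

Extract parcel time series with nilearn's NiftiLabelsMasker, matching the atlas and image spaces. Confounds enter here. Use load_confounds to select 24 motion terms, white matter, CSF, the global signal and cosine drifts, and to censor displacement above 0.5 mm. Sparse partial correlation networks can still track motion, and regressing out the global signal first may reduce this. Pass both outputs to the masker, standardize each run and concatenate. Exclude children with under about eight minutes remaining.

Fit GraphicalLassoCV, then refit everyone at the median penalty and convert to partial correlations. No sparsity is uniquely correct, so keep the strongest positive 5 to 15% of edges, lowering the penalty if needed.

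In the toolbox, binarize and calculate Louvain modularity (best of 100 runs) and path length, substituting global efficiency if graphs disconnect. Average across densities, then regress reading on each measure with age, sex and mean displacement, since younger children move more. Repeat without global regression, which can distort differences between children, and check both versions' measures against displacement.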